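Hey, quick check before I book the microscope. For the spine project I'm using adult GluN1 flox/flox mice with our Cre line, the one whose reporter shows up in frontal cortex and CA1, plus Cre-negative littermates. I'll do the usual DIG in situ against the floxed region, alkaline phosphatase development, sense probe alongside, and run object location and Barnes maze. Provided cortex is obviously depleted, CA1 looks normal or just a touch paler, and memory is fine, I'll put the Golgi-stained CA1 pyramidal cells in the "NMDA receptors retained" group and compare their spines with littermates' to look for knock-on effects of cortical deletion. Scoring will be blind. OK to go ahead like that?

What has to be true for that label to hold? The individual CA1 cells you trace must have working NMDA receptors. What will you actually see? A band of precipitate over a tightly packed cell layer, and an animal that remembers.

Could the probe mislead you by detecting a leftover transcript? That seems unlikely, since it targets the floxed region. The sense probe gives a reasonable check on background, and blind scoring handles observer bias. Does the reporter prove deletion in CA1? No, because loci recombine with different efficiencies. But it does tell me Cre has been active there, so I can't assume those cells were spared.

Would the in situ reveal partial loss? I doubt it would do so reliably. GluN1 message is abundant in CA1, and alkaline phosphatase staining saturates. Developing long enough to read cortex can leave CA1 dark despite a large reduction. Intact cells also hide deleted neighbours in that dense layer. A touch paler could therefore mean many cells have lost the gene. Obvious cortical depletion doesn't calibrate this, because cells there are more widely spaced.

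Would normal memory settle it? No. Remaining cells can support these tasks, and some spatial learning survives substantial loss of hippocampal NMDA receptors. Golgi then picks out a few neurons without revealing their genotype. A direct effect of deletion on spines could pass as a knock-on effect from cortex, with every control looking fine.

So I wouldn't assign the retained label on these criteria. I'm confident they can miss mosaic deletion, though I can't tell how much your line has. First, I'd record NMDA to AMPA current ratios in individual CA1 cells from both genotypes, at the age and position you'll use for Golgi. Include reporter-positive cells if you can. If they match littermates, go ahead. If a subset lacks NMDA currents, treat CA1 as partly deleted and drop the purely indirect interpretation.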